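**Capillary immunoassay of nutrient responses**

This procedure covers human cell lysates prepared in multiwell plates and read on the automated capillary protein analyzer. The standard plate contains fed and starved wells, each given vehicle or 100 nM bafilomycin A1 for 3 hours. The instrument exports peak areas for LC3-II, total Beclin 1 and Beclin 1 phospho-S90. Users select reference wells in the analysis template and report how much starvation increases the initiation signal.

1. Select fed vehicle wells as the phosphorylation reference. Bafilomycin can raise phospho-S90 in fed cells before lysis, so treated references can understate starvation signaling on any instrument.
2. Divide phospho-S90 area by total Beclin 1 area to obtain P, which corrects for protein abundance. Report P(starved, vehicle)/P(fed, vehicle).
3. Record P(fed, drug)/P(fed, vehicle) separately, because the drug effect's size is poorly established.
4. Pretreat extra fed wells with 5 mM N-acetylcysteine for 1 hour before drug or vehicle. Losing the induced peak supports reactive oxygen species as the cause.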